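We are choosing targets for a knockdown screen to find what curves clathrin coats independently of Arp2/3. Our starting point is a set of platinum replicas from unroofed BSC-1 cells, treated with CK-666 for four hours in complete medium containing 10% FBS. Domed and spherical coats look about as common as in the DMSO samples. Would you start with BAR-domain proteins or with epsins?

Hold off on both until you know that those coats curved without branched actin. CK-666 leaves many branched networks in cells bathed in 2–10% serum, so you could be screening for a substitute for something you never removed.

Reopen the micrographs and calculate, for each condition, the number of coats contacting branched actin divided by all coats. Ignore unbranched filaments, which survive inhibition. Frequent contacts after treatment make your negative result inconclusive.

Next, repeat the experiment after about 18 hours in DMEM with 0.1% FBS. Apply 200 µM CK-666 for 4 hours in L-15 with 0.1% FBS, at 37°C without added CO₂. Run a 0.2% DMSO group through the same media and leave another in 10% FBS. Judge the drug against the starved DMSO group, since serum withdrawal modestly increases flat coats by itself.

Support for this regimen is qualitative, so score the contacts again. If most treated coats lack branches, controls retain them, and curvature still persists, you have a sound basis for choosing screen targets.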